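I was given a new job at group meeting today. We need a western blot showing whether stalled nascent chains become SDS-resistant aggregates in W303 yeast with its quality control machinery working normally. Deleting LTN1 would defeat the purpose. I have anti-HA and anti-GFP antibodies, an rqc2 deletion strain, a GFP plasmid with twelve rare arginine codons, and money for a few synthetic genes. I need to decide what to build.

Ltn1 ubiquitylates stalled chains on lysines, so removing those favours Rqc2's alanine-threonine (CAT) tails. My first thought is to strip them from our GFP. But tailing does not guarantee visible aggregates. Lysine-free GFP accumulates poorly, perhaps through misfolding, and with an arginine stall I should expect no aggregates in plain extracts. Above all, I need a carrier that stays abundant without lysines.

First, I will take an HA-tagged Protein A ZZ domain and change every lysine to arginine, using yeast-preferred codons to avoid extra stalls. The tag and junctions must also be lysine-free.

Second, I will append a hammerhead ribozyme and in-frame GFP without an intervening stop. Ribosomes will stall at the cut end, where there is no poly(A) tail to encode lysines.

Third, I will make four versions, with and without lysines, each with and without a stop before the ribozyme. The two stop controls get compared first. A much weaker lysine-free band would warn me that the carrier is unsuitable.

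Fourth, I will clear lysates at about 1,000 g for five minutes, since 16,000 g pellets aggregates. I will boil in SDS and blot the entire gel, stack included, for HA.

Fifth, I will score two features separately: a tailed smear just above the monomer position and a much slower aggregate smear. I expect little sharp monomer, and the lysine-containing stalled chain should be mostly degraded. A discrete full-length fusion comes from uncleaved mRNA and is not an aggregate.

Finally, both smears should disappear without RQC2. If I get only tails, I can try proteasome inhibition plus immunoprecipitation, although that disturbs proteostasis. I need aggregates in untreated cells before testing anything meant to reduce them.

The evidence is qualitative and does not separate carrier from stall trigger, so I will keep the combination and pilot any change.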